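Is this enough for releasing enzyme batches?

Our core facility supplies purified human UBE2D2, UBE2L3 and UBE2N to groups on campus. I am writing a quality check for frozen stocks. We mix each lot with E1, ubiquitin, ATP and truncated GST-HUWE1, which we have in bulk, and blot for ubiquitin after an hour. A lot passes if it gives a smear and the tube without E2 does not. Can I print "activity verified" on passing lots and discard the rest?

The detail that stands out is your truncated GST-HUWE1. That construct can give a smear with an E2 variant that cannot be charged at all, even when the tube without E2 is blank. In principle, then, a lot whose active site had failed could pass just by being present. There is little evidence on how general this is, so check it with your own reagents.

Begin by giving every lot a direct charging test. Use 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in a magnesium buffer, with no ligase or partner, for ten minutes or less at room temperature. You want a species roughly 8.5 kDa heavier than the E2 on a nonreducing gel, and you want it gone after reduction.

Next, make a negative standard for each product by mutating the catalytic cysteine to alanine. A serine mutant could still accept ubiquitin. Put the standard through your normal purification and check that it is folded yet unchargeable.

Then run each lot against the same concentration of its standard, blotting reduced samples. Add tubes lacking E1, E2, ligase or ATP, but give up extra omissions before you give up the standard. Ideally, test both proteins with a compatible RING ligase as well, because RINGs depend on E2 chemistry.

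Print your label only when the lot charges and makes products that its dead counterpart cannot. If the standard smears, the assay is uninformative and the lot may be fine. Switch to the RING, try less time, less enzyme or full-length HUWE1, or measure E1-free discharge of purified, charged E2 onto the ligase.

Finally, don't discard UBE2N for lacking a smear. Charge it alone, then run ligase reactions with and without its variant partner, which it normally needs for K63 chains. Check for single ubiquitin additions and free chains, keeping the 17 kDa di-ubiquitin region on the gel.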